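A test timed for prompt responders will report that tardy ones never respond. Two examples show the pattern.

When suspended by the tail, mice with serious nerve damage clasp their hindlimbs within seconds. Those with slight damage may close them only after several minutes, possibly from tiredness, and so pass the standard brief test.

Bacteria-splitting enzymes are assessed by how they turn a turbid suspension clear. Some faulty variants get there only after a long pause, so an assay lasting minutes dismisses enzymes that would succeed within hours.

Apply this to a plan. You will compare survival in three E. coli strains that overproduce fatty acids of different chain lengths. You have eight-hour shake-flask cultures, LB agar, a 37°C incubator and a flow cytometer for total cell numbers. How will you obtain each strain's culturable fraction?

Here too, the signal takes time, and stopping early would turn delays into negatives.

| Test | Awaited event | Case missed |
|---|---|---|
| Suspension | Limb closure | Mild disease |
| Enzyme assay | Clearing | Lagging variant |
| Plating | Visible colony | Slowly recovering survivor |

Haste makes the mouse look healthier, but the culture sicker. Because the delay differs among producers, it could even put the most viable strain last. Follow each count to its plateau:

- Count provisionally after overnight incubation.
- Hold plates at room temperature, preventing drying, and recount daily for at least five days.
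- Stop after two consecutive days without new colonies in any strain.
- Divide final colony-forming units per mL by total cells per mL.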